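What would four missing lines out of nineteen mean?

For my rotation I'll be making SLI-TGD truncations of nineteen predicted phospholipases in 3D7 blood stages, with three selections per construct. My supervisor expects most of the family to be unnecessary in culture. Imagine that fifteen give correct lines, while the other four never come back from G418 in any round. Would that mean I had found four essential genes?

No, you would have four undetermined genes. In this family and strain, expect something like a sixth of dispensable genes to resist SLI-TGD. Even if all nineteen were dispensable, about three failures would be unsurprising. Most phospholipases that resist it turn out to be dispensable when knocked out another way.

Three rounds don't fix this, since the failure can recur. It might reflect a construct or locus problem, or a fitness cost during long drug selection.

Here is how to get an answer:

1. Score the fifteen as dispensable, provided that each truncation precedes the functional region and no wild-type locus persists.
2. Write "undetermined (no integrants recovered)" beside the four. They are worth pursuing, because they may include a truly essential gene.
3. See whether anyone has a verified knockout. Keep knockdown results and transposon predictions in their own columns, as neither always matches a knockout.
4. For genes still open, build DiCre lines that excise the functional region. This is the step that decides the matter. With stable DiCre, pulse synchronous rings for 3 hours with 100 nM rapamycin, against DMSO. With episomal DiCre, maintain 250 nM rapalog, fresh each day, against untreated parasites.
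5. Check excision by PCR, and protein loss if you can detect the protein. Then track growth for four cycles, ideally in independent clones.
6. To investigate a failed selection, transfect the old construct alongside a new one that truncates before the catalytic region, plus a known dispensable target. If the new one works and the old one doesn't, suspect the construct. If the control fails, suspect your procedure. If only the control works, the gene remains open.

In your rotation report, call a gene essential for asexual growth in your conditions only if confirmed inactivation stops the parasites multiplying. Hand over any unfinished ones as undetermined.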